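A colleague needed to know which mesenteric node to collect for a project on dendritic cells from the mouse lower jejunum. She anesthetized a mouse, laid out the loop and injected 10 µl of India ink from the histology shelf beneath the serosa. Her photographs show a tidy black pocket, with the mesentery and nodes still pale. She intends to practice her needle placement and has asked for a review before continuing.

A tidy pocket with pale nodes is what India ink gives even after a correct injection, so she should change the bottle first. Black inks are not interchangeable here: India ink and graphite sit without visibly draining, whereas Chinese calligraphy ink stays local and reaches the node within seconds. She should inject 10 µl subserosally, follow the darkened lymphatic and photograph at one minute. Evans or Chicago blue at 2% would drain but spread beyond her segment. The evidence is qualitative and covers one calligraphy brand, AMI, so she should pilot hers in the ileum.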